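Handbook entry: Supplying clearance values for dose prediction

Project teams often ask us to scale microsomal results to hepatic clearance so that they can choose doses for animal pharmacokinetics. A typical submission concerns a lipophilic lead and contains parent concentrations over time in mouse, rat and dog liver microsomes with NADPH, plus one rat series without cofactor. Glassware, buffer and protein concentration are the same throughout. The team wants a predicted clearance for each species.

Withhold the clearance prediction for any species until its microsomes have their own no-NADPH control or metabolite data. For mouse and dog here, return only percent parent recovered, marked "fraction metabolized undetermined." Give no provisional value. Background loss can vary by tens of percentage points between preparations despite matched glassware and protein, so the rat control could assign a clearance to microsomes that metabolized nothing.

1. Repeat each preparation in replicate with and without NADPH, so that each has its own baseline. Include a microsome-free blank. If recombinant enzymes are added, test non-expressing host microsomes with NADPH to detect host activity.
2. Assay parent at zero and every later time, and compare it with the amount added to expose immediate losses. Limit plastic contact and extract identically, because an equal-volume acetonitrile quench may leave substantial drug unrecovered.
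3. Calculate each preparation's percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. Use it when it clearly exceeds the loss in reproducible matched controls. Mark differences within scatter as unresolved.
4. Rely on metabolites when background or scatter rivals depletion. With authentic standards, percent conversion is 100 × summed background-corrected moles of metabolites / starting moles of parent. Check the stock for metabolite impurities, which mimic turnover. The result is a lower bound, since products may be missed or adsorbed.
5. Sample early and take rates only while product rises linearly, because preparations can plateau hours apart.
6. Confirm that products roughly account for depletion before scaling. Record large gaps as unexplained loss, and supply measured and nominal concentrations, since errors in either loss or concentration carry into dose selection.

The evidence for unequal background loss is narrow and provides no correction factors. Check recovery across your preparations, and share a control only if it proves equal.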